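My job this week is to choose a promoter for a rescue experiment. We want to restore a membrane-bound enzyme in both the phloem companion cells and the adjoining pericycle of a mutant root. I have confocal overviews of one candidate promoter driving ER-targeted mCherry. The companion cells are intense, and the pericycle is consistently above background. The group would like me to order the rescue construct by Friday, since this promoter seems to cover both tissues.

My choice depends on whether the pericycle makes its own fluorescence. This reporter can yield free mCherry that passes through plasmodesmata, and our membrane enzyme would not be expected to follow. A failed rescue could then mislead us. Before ordering, I will section optically through pericycle nuclei at high magnification, exposing for that layer. Dark nuclei ringed by ER would support this promoter. Filled nuclei and cytoplasm without ER signal would suggest imported protein, so I would choose another promoter or first confirm pericycle transcription by RNA in situ hybridization.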